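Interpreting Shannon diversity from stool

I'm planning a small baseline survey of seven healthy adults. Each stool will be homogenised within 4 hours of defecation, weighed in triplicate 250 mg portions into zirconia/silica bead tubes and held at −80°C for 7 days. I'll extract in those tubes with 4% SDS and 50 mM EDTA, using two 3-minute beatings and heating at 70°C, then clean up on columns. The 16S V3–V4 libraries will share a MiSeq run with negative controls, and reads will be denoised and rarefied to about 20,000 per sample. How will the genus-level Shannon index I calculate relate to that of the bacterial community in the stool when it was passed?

Bead beating in hot SDS and EDTA was developed for gut contents and faeces. It relies on abundant bacteria, a representative subsample, cell walls that yield to mechanical and chemical attack, and DNA that stays in the extracted material. Homogenised stool from healthy adults meets these conditions well.

Freezing could challenge the last condition by rupturing fragile cells, particularly Gram-negative ones. To change Shannon diversity appreciably, however, a substantial share of the DNA from abundant genera would then have to be discarded or destroyed. Here, extraction takes place in the storage tube, with no preliminary wash, so released DNA is recovered along with the rest. Nuclease activity is negligible over seven days at −80°C, and SDS and EDTA suppress it on thawing, especially if added while the portions are frozen.

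Growth before freezing could also shift proportions. Within four hours, though, the dominant anaerobes change little, and facultative organisms usually start too rare in healthy stool for a few doublings to matter much. Finally, differences in lysis, primer matching and 16S copy number mean that read proportions are not exact cell proportions. Vigorous beating limits the lysis bias, while the others leave the usual method-dependent offset.

The calculated genus-level Shannon index should therefore be a good approximation of that in the freshly passed stool, within the ordinary limits of 16S profiling, with no material shift from storage. A depth of 20,000 reads is ample because the rare genera missed contribute very little to the index.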